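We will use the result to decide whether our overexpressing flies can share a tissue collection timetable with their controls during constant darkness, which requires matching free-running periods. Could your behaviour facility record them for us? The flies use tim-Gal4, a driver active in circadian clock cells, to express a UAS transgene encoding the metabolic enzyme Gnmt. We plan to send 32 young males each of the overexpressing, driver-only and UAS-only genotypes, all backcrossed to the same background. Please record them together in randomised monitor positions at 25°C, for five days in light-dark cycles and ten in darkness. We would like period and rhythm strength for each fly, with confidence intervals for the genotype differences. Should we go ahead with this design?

Locomotor monitoring of young males at 25°C is the established way to measure free-running period, and it requires flies that stay healthy and move enough to reveal their clock. A metabolic transgene could strain that requirement. Gnmt consumes S-adenosylmethionine, so overexpression might alter methylation, vigour or sleep. Period, however, comes from the spacing of activity bouts, and a moderate change in their size leaves that spacing intact. Any real effect of methylation on clock speed is what the experiment should detect, while weakened rhythms would appear in the requested strength scores.

The genetic tools could also affect timing, since tim-Gal4 can lengthen period slightly by itself and a UAS insertion can leak or disrupt a neighbouring gene. Both single-component controls are included on the same background, so these effects can be distinguished from overexpression. Recording all three genotypes together in randomised positions likewise prevents incubator gradients from masquerading as genotype differences.

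Precision matters because small period differences accumulate. If the standard deviation between flies is around half an hour and 28 per genotype remain scorable, the standard error of a difference is about 0.13 hours, giving a 95% interval of roughly a quarter of an hour either way. That corresponds to about 48 minutes of uncertainty in drift after three days of darkness, or under three hours after ten. The requested intervals can therefore be compared directly with the tolerance of the collection timetable.

Finally, activity reports the brain pacemaker, whereas clocks in other tissues can damp or drift in darkness. This would matter for a claim about molecular phase in a particular organ. The stated requirement is matching free-running periods for scheduling, and behaviour is an appropriate measure of that, with ten cycles providing enough data for individual estimates.

None of these concerns is likely to undermine the decision. The controls, numbers and recording length suit the question, and the recording should go ahead as designed.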